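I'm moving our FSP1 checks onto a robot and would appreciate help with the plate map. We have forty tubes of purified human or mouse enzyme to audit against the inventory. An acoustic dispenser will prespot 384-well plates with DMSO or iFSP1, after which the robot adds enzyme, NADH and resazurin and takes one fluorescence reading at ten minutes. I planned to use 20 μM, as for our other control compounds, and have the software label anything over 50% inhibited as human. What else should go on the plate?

Add verified human and mouse references, and use them to choose a lower dose. Your rule would probably label the mouse tubes human too. Mouse FSP1 escapes iFSP1 in cells, yet as purified protein it has an IC50 of approximately 13 μM, so expect about 60% inhibition at 20 μM. Human enzyme needs only about 0.33 μM for half inhibition.

First, confirm that the signal is still linear at ten minutes. Next, dispense a 0.01–100 μM series for each reference, staying within solubility, backfilling to equal DMSO and using the audit's substrate concentrations. Subtract no-enzyme wells, normalize to DMSO, and fit activity fraction = 1/[1 + (dose/IC50)^h].

Multiply the two IC50 values and take the square root to get your spotting concentration. Expect something near 2 μM, giving roughly 85% inhibition for human and 15% for mouse. These are only predictions for your format, so program the calling ranges from independent reference plates and check that they are separate. Have the software flag anything outside both ranges for a complete curve or mass measurement.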